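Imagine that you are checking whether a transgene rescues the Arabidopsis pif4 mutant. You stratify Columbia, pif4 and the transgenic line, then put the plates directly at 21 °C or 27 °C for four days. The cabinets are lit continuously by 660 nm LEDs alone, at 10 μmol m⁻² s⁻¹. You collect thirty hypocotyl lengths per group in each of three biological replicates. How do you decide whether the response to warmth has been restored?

First ask whether these conditions let wild type respond. Warming straight from germination causes trouble in bright white light without long nights. There, the blue-light receptor CRY1 restrains elongation so much that a normal line and a defective one can look alike. You would need to dim the lamps, start the seedlings cool or shorten the day.

Now look at our light source. It is pure, dim red, which does not activate cryptochrome. That masking is absent, and you can expect warm wild-type seedlings to be a little over twice as long as cool ones. We can go ahead with the ordinary analysis.

Take each line's mean length at 27 °C, subtract its mean at 21 °C, and express the difference as a percentage of the 21 °C mean. Divide that by Columbia's percentage, replicate by replicate. In red light, pif4 should keep somewhat under half of the normal response, so don't expect zero. If the transgenic line returns to a ratio near one, and its absolute lengths also resemble Columbia's, you have good evidence of rescue.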